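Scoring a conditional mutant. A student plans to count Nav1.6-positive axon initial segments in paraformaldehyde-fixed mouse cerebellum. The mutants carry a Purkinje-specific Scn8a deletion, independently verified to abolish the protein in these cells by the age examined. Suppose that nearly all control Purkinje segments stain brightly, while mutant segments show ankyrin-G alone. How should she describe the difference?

A negative segment is one whose signal falls below what the stain detects. When a mutant still makes Nav1.6, an apparent deficit can disappear under another protocol, which is why claims of loss normally call for comparing fixatives and antibodies on both counts and intensity.

Here, however, the deleted gene encodes Nav1.6 itself, and the protein is known to be gone. A more sensitive stain would have nothing to uncover, and the bright controls show that this one works. She should keep paraformaldehyde, count blind by animal, and report true loss.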